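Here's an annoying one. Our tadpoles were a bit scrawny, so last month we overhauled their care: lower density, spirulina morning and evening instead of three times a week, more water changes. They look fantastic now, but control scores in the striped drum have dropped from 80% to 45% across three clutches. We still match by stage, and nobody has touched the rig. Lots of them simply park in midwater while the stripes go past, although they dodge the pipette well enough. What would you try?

My best bet is that they're too full to bother. Tadpoles are filter feeders, and well-fed ones may just hover. Dodging the pipette shows they can swim, but doesn't require vision.

Split one clutch, feeding half as usual and moving half to clean, food-free water for about 24 hours, then test them interleaved. If following recovers, keep the new care and standardize that pretest fast. Score parked animals separately from those swimming the wrong way.

If fasting does nothing, suspect the extra water changes: match tank and drum temperatures, and skip changes on test day. Next compare body lengths, since bigger animals at the same stage may need a wider dish. Failing that, rear one tank the old way to confirm that care is responsible.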